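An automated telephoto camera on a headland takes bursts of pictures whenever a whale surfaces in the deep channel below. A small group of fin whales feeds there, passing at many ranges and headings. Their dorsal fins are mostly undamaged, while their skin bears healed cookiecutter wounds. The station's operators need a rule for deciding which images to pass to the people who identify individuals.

Each image arises when light from a curved body is projected onto a flat sensor. A fin is recorded as an outline, whose apparent length shrinks roughly with the cosine of the turn away from broadside. Turning therefore costs fin information.

A healed bite is recorded partly through brightness differences between its walls and the surrounding skin. Turning changes which walls are visible and can make the hollow plainer. It follows that a broadside filter can reject good scar evidence.

Blur and weak contrast, however, damage both signals, while range matters only as it erases detail. We thus need two scores, with lower values better:

Body score = focus (1, 4, or 9) + contrast (1, 3, or 9).

Fin score = body score + angle (1, 2, or 9) + fin visibility (1 or 8).

Either is poor from 12 upward. An ideal oblique image earns 2 and 12 respectively. Hence the station should forward every readable image and rank scars by body score alone.

Shading is only the probable explanation, and it supplies no optimal angle. Operators should trace known scars across bursts to locate their limits.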